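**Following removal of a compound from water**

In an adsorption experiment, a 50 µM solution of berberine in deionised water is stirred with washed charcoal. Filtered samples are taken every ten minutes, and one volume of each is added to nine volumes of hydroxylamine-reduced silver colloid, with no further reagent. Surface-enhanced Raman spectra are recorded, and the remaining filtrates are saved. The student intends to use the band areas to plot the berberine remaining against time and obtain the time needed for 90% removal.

Establish how signal depends on concentration before plotting any kinetics. Berberine aggregates this colloid by itself, and the aggregates govern the intensity. In the final mixture, the response is absent at 0.1 µM, sharply highest near 1 µM and several times weaker at 10-100 µM.

Here the starting sample gives 5 µM in the cuvette. Removing 80% brings it to 1 µM, so the signal can grow while the charcoal is working. Treating area as proportional to concentration would give a meaningless removal time.

1. Prepare standards at final concentrations of 0.1, 1, 10 and 100 µM, then fill in closely between 0.1 and 5 µM. Use one colloid batch, a fresh portion each time, and a fixed mixing ratio and delay.
2. Integrate 1242-1308 cm⁻¹ in replicate spectra, expecting 5-10% scatter. Check that other normalised bands trace the same curve, which argues against a change in molecular orientation.
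3. Measure extinction as well. The strongest band near 700 nm is a useful marker of the peak. The mere appearance of aggregates is not, since they also form with excess analyte. Do not substitute a monolayer estimate, which can fall anywhere across the peak.
4. Measure each saved filtrate as before and after twofold and tenfold dilution. If dilution increases the signal or leaves it level, the original was at or above the peak. Continue until further dilution clearly lowers it.
5. Quantify only between the detection limit and the peak, and require two dilutions to agree after correction. Report undetectable samples as below the limit, once dilution has ruled out excess.
6. Multiply by all dilution factors, including the tenfold dilution into colloid. Plot C/C₀ against time and interpolate to 0.1.

The position of the maximum is only roughly established, and only in clean water with this type of colloid. Salts or other substances released by the charcoal could shift or remove it. Check by preparing standards in water that has been stirred with charcoal alone and filtered.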